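Proximity labelling is meant to reveal a protein's neighbours, using an attached enzyme that marks everything nearby. Fasten that enzyme to the front end of the brain protein Tau, though, and Tau can stop binding cells, probably because a contact region is hidden. Its receptors then seem not to exist.

Researchers studying light-powered ion pumps meet a similar difficulty. A fluorescent tag, added to show where a pump goes, can eliminate its current, perhaps by jamming it or keeping it from the cell surface. In each field, the means of observation becomes a participant.

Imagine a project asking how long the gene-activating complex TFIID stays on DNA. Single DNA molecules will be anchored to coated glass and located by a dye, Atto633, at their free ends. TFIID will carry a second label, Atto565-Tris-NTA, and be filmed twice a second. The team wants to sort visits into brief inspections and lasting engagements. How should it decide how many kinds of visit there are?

That analysis assumes that a marker merely watches, when any added chemical group can prevent encounters or cause them. Here the carrier is DNA, in place of Tau or the pump, and the addition is the locating dye. Those tags erased real activity, but this one can counterfeit it, because Atto633 can attract the label on TFIID. The evidence is slim and the mechanism unknown. Still, such visits would occur exactly where real ones do, and curve fitting could promote them into a new stage of gene recognition.

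A protein's tag often has to be moved, but this dye can simply go once positions are recorded. Bleaching it leaves debris that may remain sticky, so the team should snip it off. They should build a unique site for the cutting enzyme NdeI about six bases from the dye, in the primer used to make the DNA. After mapping, they should cut, rinse, and disregard molecules still glowing. Then they can add TFIID, and fit the fewest classes that explain visits to the dye-free DNA.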